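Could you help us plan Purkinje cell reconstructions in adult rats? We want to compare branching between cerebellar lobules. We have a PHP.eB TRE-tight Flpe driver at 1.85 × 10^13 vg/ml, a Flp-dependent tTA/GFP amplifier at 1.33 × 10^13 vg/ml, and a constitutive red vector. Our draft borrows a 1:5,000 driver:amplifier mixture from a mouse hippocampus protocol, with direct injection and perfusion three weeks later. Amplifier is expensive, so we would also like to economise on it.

Run a driver series in rat cerebellum before adopting any mixture. In adult mice, Purkinje cells are about as sparse at 1:30 as CA1 cells are at 1:10,000–1:1,000, a difference of 30–300 times in driver. I would expect your draft to label too few cells, though in rats that expectation needs checking.

1. Dilute the driver tenfold, a hundredfold and a thousandfold.
2. Combine 1 µl of each dilution with 3 µl of undiluted amplifier and 1 µl of twofold-diluted red vector. Your titres need no correction, and the mixtures are 1:30, 1:300 and 1:3,000.
3. Inject each locally into the same lobule in separate animals. Take the mouse volume of 250 nl as a starting point and keep it equal throughout.
4. At three weeks, divide the number of green Purkinje cells by the number of red ones. Examine the centre and margins separately, since the centre should be denser.
5. Check whether you can follow each arbor without confusing it with a neighbour.

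Let those sections decide the next move. If 1:30 gives enough separable cells, keep it. If it gives a tangle, move to the weaker mixture that resolves them, or try an intermediate dose. If red Purkinje cells are plentiful but green ones are scarce in every mixture, try more driver. If red cells are scarce too, sort out delivery before judging the ratio.

You may be able to save amplifier, and one further comparison will tell you. Repeat the chosen mixture with tenfold less amplifier, preserving the driver dose, marker dose and total volume. Should labelling become dimmer or sparser, stay with concentrated amplifier. Should it hold up, use the cheaper mixture.

Begin with 1:30, and start the lobule comparison only after a ratio has given traceable cells in your rats.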